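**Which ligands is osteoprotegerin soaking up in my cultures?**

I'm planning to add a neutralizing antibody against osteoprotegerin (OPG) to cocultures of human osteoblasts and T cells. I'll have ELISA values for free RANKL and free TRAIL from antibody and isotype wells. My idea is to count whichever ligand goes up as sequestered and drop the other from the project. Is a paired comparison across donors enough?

First test whether your antibody removes each ligand from OPG that is already loaded. "Neutralizing" doesn't guarantee that, and a ligand that stays bound would look just like one that was never held. The known example is mouse FLT-1-Fc on plates, where one antibody cuts retained VEGF-A signal and spares PlGF-2 signal. That PlGF-2 might just be stuck to the well, so check OPG with a background control.

Load OPG-Fc wells and identically blocked Fc-only wells with each ligand separately, starting with 2 ng/ml for two hours at room temperature. Keep ligand at that concentration while adding antibody or isotype for six hours, at doses spanning your culture dose. Wash, detect in the linear range, and subtract Fc-only values. If isotype wells barely exceed background, fix blocking or detection.

Where the antibody removes most of the corrected signal, your paired comparison is interpretable, provided the ELISA reads only free ligand. Where it removes little, keep that ligand in the project and try OPG knockdown with confirmed protein loss, or assay the complexes.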